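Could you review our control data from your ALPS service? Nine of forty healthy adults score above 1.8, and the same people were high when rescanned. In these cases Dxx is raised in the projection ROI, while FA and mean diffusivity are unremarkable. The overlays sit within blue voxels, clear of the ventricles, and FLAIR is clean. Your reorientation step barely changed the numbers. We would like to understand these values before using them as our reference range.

My best bet is stable fibre anatomy: left-right fibres, probably callosal, crossing the projection ROI. They raise Dxx while the voxel stays blue, and FA and mean diffusivity can look ordinary. The rescans and reorientation result argue against noise and head position.

To check, black out colour FA voxels where the eigenvalue ratio λ2/λ3 exceeds about 1.8 at b = 1000, confirming that this empirical threshold darkens known crossings and spares coherent tracts. Working blind, move ROIs off those voxels, trying one or two voxels laterally within projection fibres. A sharp fall fits callosal contamination, but masking lowers ALPS partly by construction and can remove real signal, so look for left-right peaks in fibre orientation distributions, ideally multi-shell.

Also compare V1 in the nine with the others. A principal direction leaning left-right suggests tract tilt, which whole-head reorientation won't remove. An upright V1 doesn't exclude crossings.

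If placement explains it, revise the rule for all forty and future patients, reporting both indices. Otherwise keep them, since an ALPS of 1.8 is not a validated cutoff. Treat the range as provisional and specific to this protocol, as forty people define its limits poorly.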